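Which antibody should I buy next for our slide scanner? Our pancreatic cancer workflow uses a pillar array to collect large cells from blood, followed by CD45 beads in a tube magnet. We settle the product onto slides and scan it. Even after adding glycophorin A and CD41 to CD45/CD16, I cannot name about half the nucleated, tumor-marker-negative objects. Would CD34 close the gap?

Best answer: Such objects arise when nuclei without cytoplasm are collected by size, then slip past the beads because they have no surface antigens. These bare nuclei can be your biggest class, and CD34 would miss them too. Buy fluorescent concanavalin A and count lectin-positive objects lacking all your tumor and lineage markers. Try staining before fixation, checking that your cutoff still separates isolated nuclei from whole cells afterward. Total coverage can then exceed 90%, though support for that figure is limited. Verify your calls in brightfield.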